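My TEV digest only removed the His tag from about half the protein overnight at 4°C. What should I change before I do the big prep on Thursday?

I'd use more TEV and give it a warm start. Try 1 mg per 20 mg of target, or three times your previous amount if you were already near that, for two hours at room temperature and then overnight at 4°C. A good buffer is 50 mM Tris pH 8, 150 mM NaCl and 0.5 mM TCEP or 1 mM fresh DTT.

There are three likely causes, in this order.

1. There was too little active protease. TEV is slower in the cold and can lose activity with repeated thawing, so use a fresh aliquot.
2. The buffer slowed it down. High imidazole, high salt and lack of reductant can all hurt. If you digested straight from the nickel elution, desalt first or digest during dialysis.
3. Some of the sites are inaccessible. Aggregation or oligomerization can hide the tag, so check by size exclusion, discard any void peak and digest at about 1 mg/mL.

Before Thursday, set up four 50 µg digests in that buffer, with TEV at 1:20 and 1:5 by mass, each with and without the warm start. Run samples from two hours and overnight beside uncut protein and TEV alone, since the protease runs near 27 kDa and can confuse the gel. Scale up the gentlest condition that gives about 90% cleavage without precipitation.

If more enzyme or time helps, the reaction was simply slow. If everything stalls at half, suspect access to the site. The lasting fix for a buried site is a few flexible residues between it and the folded domain, but for Thursday I'd grow extra culture and accept the loss, or keep the tag if your experiment tolerates it.

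Either way, pass the digest back over nickel in about 20 mM imidazole to remove uncut protein, free tag and His-tagged TEV. Keep the wash as well as the flow-through, because cleaved protein often sticks weakly.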